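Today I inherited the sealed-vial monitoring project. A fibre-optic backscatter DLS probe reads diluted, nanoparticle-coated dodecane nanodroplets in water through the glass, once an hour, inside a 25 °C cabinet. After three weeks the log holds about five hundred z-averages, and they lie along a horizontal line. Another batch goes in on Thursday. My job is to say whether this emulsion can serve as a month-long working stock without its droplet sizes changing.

A z-average can remain level while an emulsion like this acquires a much wider range of sizes. Hourly sampling pins down that average very precisely, but the probe still sees all the droplets mixed together. I can't approve the stock from this line.

If the software saved polydispersity, I can check today for an upward drift, which would point to broadening. Thursday's batch gives me the chance to do it properly, with sister vials withdrawn at the start and every seven days for analytical centrifugation. Bigger droplets cream faster, so they get detected separately.

I'll begin with 2 mm cells, 1% v/v droplets and a stepped 500–4000 rpm programme. Sizes follow from d = √[18ηv/(Δρa)], using water's viscosity η, creaming speed v, density contrast Δρ and acceleration a. What I most want is the standard deviation of each volume-weighted distribution, along with its mean and any extra population.

A flat log needn't conceal growth. If those features also hold within the scatter between vials for a month, I'll sign off.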